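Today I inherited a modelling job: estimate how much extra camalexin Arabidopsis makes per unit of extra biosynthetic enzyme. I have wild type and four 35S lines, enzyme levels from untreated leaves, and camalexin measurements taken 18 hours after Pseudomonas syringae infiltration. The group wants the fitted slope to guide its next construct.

My slope needs enzyme levels from the leaves making camalexin. Infection may lower, spare or boost 35S output within a day, while native induction can wipe out a transcript advantage. Untreated values could therefore be too high or too low. Labs' findings differ without explanation, so I must check these lines.

I'll repeat the experiment with mocks, splitting 18-hour infiltrated leaves between camalexin, total transcript and total enzyme assays. Using infection-stable references, I'll divide each infected line's enzyme level by infected wild type's, then fit camalexin against those ratios.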